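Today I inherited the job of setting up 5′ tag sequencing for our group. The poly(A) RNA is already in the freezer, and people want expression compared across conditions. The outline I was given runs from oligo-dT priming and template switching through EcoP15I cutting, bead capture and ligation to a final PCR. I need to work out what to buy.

My instinct is to biotinylate just the switching oligo, since it marks the end I want. But an unprotected dT primer can seed junk carrying its own sequence, and 5′ biotin-TEG suppresses that. I'll buy both with that group.

Won't I capture tail fragments? I will, but what matters is whether they survive the whole procedure. If only the switching oligo has the final PCR handle, they shouldn't grow exponentially. With such slight evidence, I can't predict the gain, so I'll tally primer matches, forward and reverse, in unfiltered trial reads.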